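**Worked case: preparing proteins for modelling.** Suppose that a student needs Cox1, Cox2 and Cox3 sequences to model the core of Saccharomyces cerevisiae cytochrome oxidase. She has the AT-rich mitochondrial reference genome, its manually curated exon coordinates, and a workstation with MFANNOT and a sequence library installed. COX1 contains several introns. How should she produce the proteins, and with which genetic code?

Selecting a code can have a side effect, because a tool that searches for genes may also take its permitted starting points from that code. Extra possibilities then let it claim flanking sequence. MFANNOT under table 3 extends many yeast genes to upstream AUA codons in this way, which is why new genomes are delimited with table 4 before being translated with their own code.

For that to happen, however, something must be choosing a start. Here the curated coordinates have already fixed every boundary, and translating a specified interval cannot add sequence ahead of it. Any AUA that the student encounters lies within a real coding region, where methionine is the correct reading.

She should extract the listed exons, join them in order, and translate them with table 3, the ordinary yeast mitochondrial code.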